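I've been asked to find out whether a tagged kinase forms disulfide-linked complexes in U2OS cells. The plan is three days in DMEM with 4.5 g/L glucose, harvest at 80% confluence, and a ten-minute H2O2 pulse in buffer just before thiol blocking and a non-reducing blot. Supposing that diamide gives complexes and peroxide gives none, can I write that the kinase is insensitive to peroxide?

I notice that the ten minutes are carefully designed, while the three days are simply habit. An organism's upkeep sets its physiology, and that persists into the measurement. Mice that watch others learn to fear a tone normally learn it readily themselves, but housing them alone beforehand can weaken their learning, for unknown reasons. The test chamber is the same either way.

My equivalent of housing is the medium. In HEK293T cells, high glucose all but abolishes peroxide-induced p53 complexes, while diamide still works. The probable reason is a plentiful NADPH supply for disulfide removal. That evidence is narrow, and some proteins respond well in high glucose, so for my kinase this is only a suspicion. Still, the error would be a false negative, and I might abandon a real redox response.

I can't write "insensitive" yet. I'll split one stock between 4.5 and 1 g/L glucose, piloting overnight and three-day adaptation, and give peroxide in each culture's own medium. Buffer during the pulse alone doesn't rescue p53, so I won't rely on it. Each medium gets an untreated control. If glucose is hiding complexes, reducible high-mass bands should appear with peroxide in the low-glucose cells. Either way, I'll report the glucose concentration with the result.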